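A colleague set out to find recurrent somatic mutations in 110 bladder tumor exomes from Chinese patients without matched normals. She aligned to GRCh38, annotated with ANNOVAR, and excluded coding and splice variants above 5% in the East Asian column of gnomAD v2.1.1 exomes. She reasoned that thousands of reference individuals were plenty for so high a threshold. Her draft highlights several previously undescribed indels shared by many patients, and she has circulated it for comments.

This draft risks presenting inherited polymorphisms as recurrent cancer mutations. A large reference sample gives precise frequencies only for alleles it lists, and older releases can omit very common ones. She should reannotate normalized calls, distinguish missing from zero, and exclude variants exceeding 5% in any current ancestry-matched exome, genome or Chinese population resource. Updating the exome release alone could exclude around a quarter more variants. Evidence for that size is limited, so she should compare both releases on her own calls, looking first at the highlighted indels.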